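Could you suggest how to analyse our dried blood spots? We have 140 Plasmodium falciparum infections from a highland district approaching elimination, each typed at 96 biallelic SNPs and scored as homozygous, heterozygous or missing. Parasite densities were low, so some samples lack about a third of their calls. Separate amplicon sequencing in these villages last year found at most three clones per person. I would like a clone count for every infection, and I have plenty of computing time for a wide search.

Use THE REAL McCOIL's categorical method with maxCOI = 3, matching your amplicon data, and start M0 at 2. A ceiling of 15 or 20 can do harm at low transmission. Single-clone samples without any heterozygous calls can receive very high estimates, especially if they have many missing or minor-allele calls.

The evidence comes from simulations, so rerun with other caps and starting values and compare every sample, including those called single-clone. Treat jumps in homozygous samples as artifacts. Raise the cap if samples reaching three have enough heterozygosity to support more clones.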